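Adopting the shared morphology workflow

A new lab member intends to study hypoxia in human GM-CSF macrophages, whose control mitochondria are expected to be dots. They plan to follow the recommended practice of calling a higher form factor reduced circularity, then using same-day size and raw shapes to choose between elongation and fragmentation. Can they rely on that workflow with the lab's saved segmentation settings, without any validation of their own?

The cautious wording is dependable, because it follows from geometry: buds, unresolved clusters and elongation all lift perimeter²/(4π × area) above 1. The biological interpretation needs checks on your own images.

1. Confirm that your controls really score near 1. The baseline determines how to read a change.

2. Overlay the saved segmentation on raw images and vary the threshold, because merged neighbors inflate length and area too. Splitting suggests optical merging, although slender bud necks can also split.

3. Conceal the conditions when reviewing high scorers, so that expectation cannot steer you. Against same-day controls, longer, smooth tubules support elongation, and small budded objects among smaller fragments support fission.

4. Judge hypoxia on its own evidence. The smaller profiles and higher form factor seen with lactic acid need not recur under another treatment or segmentation.

5. For unresolved cases, try live imaging or same-day electron microscopy, comparing means and distributions of each profile's greatest span. These give an independent view.

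6. Report reduced circularity for a rise, and add the direction that your checked sizes and shapes jointly support.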